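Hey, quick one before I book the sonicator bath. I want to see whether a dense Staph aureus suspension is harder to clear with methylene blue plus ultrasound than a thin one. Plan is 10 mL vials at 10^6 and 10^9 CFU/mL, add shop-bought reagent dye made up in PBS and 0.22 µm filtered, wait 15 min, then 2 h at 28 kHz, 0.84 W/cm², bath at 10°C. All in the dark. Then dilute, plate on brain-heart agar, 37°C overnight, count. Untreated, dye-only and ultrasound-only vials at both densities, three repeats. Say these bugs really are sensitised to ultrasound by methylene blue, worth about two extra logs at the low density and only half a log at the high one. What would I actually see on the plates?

The final count depends on dye reaching the cells, and on survivors reaching the agar as separate colonies. The dye can first be lost on the filter, since methylene blue binds some membranes, especially mixed cellulose esters. However, losing most of it would visibly pale the solution, and low-binding filters with the first millilitre discarded make that unlikely. An inactive batch is less plausible still. This is a stable, well-defined compound, and modest differences in purity would not erase a hundredfold effect. Absorbance near 664 nm checks the delivered concentration.

In the vial, dye partitions between liquid and bacteria. The dense suspension has a thousandfold less dye available per cell and may consume oxygen or reduce some dye to its colourless form. These would be reasons for its weaker response, so they belong to the effect being measured. Sonication also separates staphylococcal clusters, which can raise counts a few-fold, but this happens in the ultrasound-only vials too.

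Some dye then travels with the cells to the plates, where light could cause further killing. Dilution removes most free dye, and the dye-only vials reveal ordinary light exposure. With plating done in dim light, this is unlikely to contribute anything approaching two logs.

The plates should therefore show the proposed effect: about a hundredfold fewer colonies with dye plus ultrasound than with ultrasound alone at low density, and about threefold fewer at high density, assuming little dark toxicity. For illustration, if ultrasound alone removed one log at both densities, the thin suspension would fall from 10^5 to 10^3 CFU/mL with dye, giving about 100 colonies from 100 µL plated neat. The dense one would fall from 10^8 to 3 × 10^7, giving about 100 versus 30 colonies from 100 µL of the 10^-5 dilution. The bath can be booked, with plating planned from neat through 10^-6.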